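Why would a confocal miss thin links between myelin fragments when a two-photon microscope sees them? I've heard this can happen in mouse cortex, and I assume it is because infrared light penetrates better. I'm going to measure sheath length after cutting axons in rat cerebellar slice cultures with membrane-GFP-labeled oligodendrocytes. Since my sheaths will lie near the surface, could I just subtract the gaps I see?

Shallow imaging does not settle it, because nobody has established that penetration is the reason. In mouse cortex, sheaths that outlast their axons can look like chains of bright pieces, which faint membrane may still connect. The apparent advantage of two-photon comes from a little qualitative evidence and has not been demonstrated on matched sheaths. The links may simply fall below a detection limit, and that could depend on the detector or settings as much as on the excitation. Some gaps may also be truly empty.

Checking is cheap in your cultures, and any membrane you overlook would be booked as loss. In a spare slice, raise the power or averaging on several fragmented sheaths and intact neighbors. Compare gaps with background close by, accepting only fine strands that keep to the sheath's route in single sections. If none is visible, put those sheaths under a two-photon microscope if you have one.

If tuning reveals links, or two-photon adds worthwhile length, adopt that setup from baseline and measure the links as myelin. If neither does, stay with your confocal and subtract the signal-free gaps.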